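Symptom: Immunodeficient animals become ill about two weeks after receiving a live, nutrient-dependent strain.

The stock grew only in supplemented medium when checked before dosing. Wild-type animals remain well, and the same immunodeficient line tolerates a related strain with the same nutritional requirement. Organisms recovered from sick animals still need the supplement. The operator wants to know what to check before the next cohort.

Pause dosing, apply humane endpoints, and compare the lowest nutrient concentration that lets each strain grow. Traces in tissue may sustain an auxotroph without reversion, which an all-or-none test misses. Wash both strains, culture them across a twofold nutrient series with a zero control, and record where growth first rises above that control. If yours starts far below the tolerated strain, assume it replicates in the host and choose the more stringent one. Because no safe threshold is established, pilot the replacement for at least four weeks, tracking burden and health.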